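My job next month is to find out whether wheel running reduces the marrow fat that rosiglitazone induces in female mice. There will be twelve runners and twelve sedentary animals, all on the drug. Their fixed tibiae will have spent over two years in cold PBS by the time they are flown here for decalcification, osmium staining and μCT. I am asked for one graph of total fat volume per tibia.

Long storage followed by a flight catches my eye. Limited evidence links that history to rupture of the proximal cortex, though neither is a proven cause, and I would inspect fresh bones too.

Ruptured tibiae give low proximal and total readings. If they cluster among the runners, I could credit exercise with an artefact. If they cluster among the sedentary mice, I could miss a real benefit. The distal marrow would give me no warning, since it suffers no detectable loss.

So I will score coded proximal cross-sections before segmenting, windowed for the pale cortex. Only a broken wall counts, and I must not mistake vascular canals or thin staining for one. Then I will tally breaks by group, batch and handling, measure fat on either side of the tibia-fibula junction, and compare broken with whole bones within group and batch.

Distal values from broken bones can stay if they agree. The requested graph will use intact tibiae, with an all-bones version beside it and sample sizes for each region.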